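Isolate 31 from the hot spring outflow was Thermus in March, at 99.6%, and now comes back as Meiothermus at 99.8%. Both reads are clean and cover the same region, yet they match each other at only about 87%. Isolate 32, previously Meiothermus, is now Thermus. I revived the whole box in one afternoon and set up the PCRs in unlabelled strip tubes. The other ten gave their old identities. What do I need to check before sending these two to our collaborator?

You almost certainly swapped 31 and 32, and need to find out whether it was the cultures or just the PCRs. The unlabelled strips are the likeliest place, followed by mix-ups during revival or sequence submission.

First align the new 31 read against March's 32, and the new 32 against March's 31. Essentially identical pairs confirm the swap. Check the submission sheet and look at the cultures too: Meiothermus is often pink or red and Thermus usually yellow, though pigment is only a hint.

Then streak both revived cultures and sequence 16S from single colonies, using individually labelled tubes and a no-template control. Do the same from the original frozen stocks, handling one isolate at a time. If everything matches March, only the PCRs or reads were swapped. If only the revived cultures are reversed, discard them and use the fresh revivals. If the stocks are reversed too, check your freezing records and any backup vials before relabelling, and record the correction.

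Growth at 70 to 72 °C is a handy cross-check, as most Thermus grow there and Meiothermus generally won't. Hold the shipment until the sequences are back, then send subcultures of the very colonies you verified, along with their reads.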